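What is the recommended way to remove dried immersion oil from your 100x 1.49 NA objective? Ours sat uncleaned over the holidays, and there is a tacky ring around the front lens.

Soften the ring with fresh immersion oil, then remove it with lens tissue and a little solvent. A few weeks of neglect rarely does lasting harm.

Cover the residue with a drop of the same oil, leave it for 10 to 15 minutes, and blot it off. If access is awkward, unscrew the objective and work over a padded surface, noting the correction collar setting first. Remove any loose grit with a bulb blower before wiping.

Next, fold a piece of lens tissue into a soft pad and dampen it with absolute ethanol or high-purity isopropanol, checking which your manufacturer allows. Wipe once in a spiral from the center outward with almost no pressure, then discard the tissue. Expect five to ten passes. Much of the ring usually sits on the metal surround, so clean that with a separate optical swab to avoid dragging it over the glass.

If it stays tacky, repeat the oil soak and try the manufacturer's recommended oil solvent. Nikon, for example, specifies petroleum benzine, which dissolves oil better than alcohol does but is very flammable and needs ventilation. Never flood or soak the tip with solvent, because it can attack the seal around the front lens. Avoid acetone, ordinary lab wipes and scraping.

Inspect the lens under angled light with a loupe or an eyepiece held backward, looking for an even reflection without streaks. Then remount it, reset the collar, and image 100 nm fluorescent beads, which should look compact and round. If haze or lopsided spots persist after another cleaning and fresh, bubble-free oil, or you see oil beneath the glass, send the objective for service.

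From now on, blot off the oil after each session and clean with solvent before long breaks. Clean fully whenever you change oil types, too, since mixtures can turn cloudy or gummy.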